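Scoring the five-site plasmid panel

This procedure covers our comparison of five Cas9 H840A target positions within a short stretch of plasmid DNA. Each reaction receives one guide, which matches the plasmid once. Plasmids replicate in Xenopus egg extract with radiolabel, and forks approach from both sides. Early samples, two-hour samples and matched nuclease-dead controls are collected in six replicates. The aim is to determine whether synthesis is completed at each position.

Several Cas9 complexes targeted in tandem on one molecule can suppress repair synthesis, probably by staying bound. Here each molecule is targeted only once, so that concern does not apply. Use the standard analysis without redesigning the panel.

1. Run early samples undigested and calculate f = 2L/(L + C) from the linear and circular monomer signals. The factor of two is needed because each collapse linearizes only one daughter. Do this for every guide, since efficiencies may differ.
2. Extract late samples with phenol–chloroform to retain large repair products that spin columns lose.
3. Digest and normalize the target fragment to a control fragment, then to the nuclease-dead reaction. This accounts for recovery and sets the value for unbroken DNA.
4. Compare the result with 1 − f/2, adjusted for replication efficiency, because intact daughters contribute signal even without repair.
5. Report repair synthesis where the signal reliably exceeds that expectation. Use all six replicates, because single-target reactions vary considerably and the available margin is small.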